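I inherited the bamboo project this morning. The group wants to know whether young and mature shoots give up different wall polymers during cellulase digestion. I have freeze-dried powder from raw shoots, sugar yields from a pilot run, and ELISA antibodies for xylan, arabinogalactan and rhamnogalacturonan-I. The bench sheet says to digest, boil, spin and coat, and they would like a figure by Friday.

If I rush, I could call both ages poor in soluble arabinogalactan and rhamnogalacturonan-I when boiling had erased much of the signal. Those glycans probably precipitate with attached proteins, and boiled controls would look just as empty.

I'll ice the digests for five minutes, spin them cold (4,000 × g, 15 minutes, 4 °C), filter at 0.2 µm with low-binding membranes, and snap-freeze aliquots for the −80 °C freezer. I can't predict the loss in bamboo, so I need replicate enzyme-free controls, heated and unheated. I'll boil only where those agree.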